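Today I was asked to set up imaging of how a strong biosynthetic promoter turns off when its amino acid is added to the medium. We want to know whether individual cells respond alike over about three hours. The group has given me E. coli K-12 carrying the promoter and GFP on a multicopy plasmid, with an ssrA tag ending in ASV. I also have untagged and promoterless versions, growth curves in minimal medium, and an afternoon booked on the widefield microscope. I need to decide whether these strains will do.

A degradation tag lowers the starting signal as well as speeding its decline, and the size of that cost depends on the host. It becomes a serious problem in Streptococcus pyogenes, where ASV leaves single-copy mNeonGreen almost invisible by widefield microscopy. For that organism I would choose LDD, which stays visible and loses about half its signal within three hours of a translation block.

My cells, however, are E. coli, with a strong promoter on a multicopy plasmid. This is the host in which ASV became the usual compromise between brightness and turnover. LDD is essentially stable here, so switching would only make the shutdown harder to see.

I will keep the ASV strain. As usual, I will confirm that expressing cells clearly exceed the promoterless control, then block translation in a separate sample and calculate k = −ln(F(t)/F(0))/t from background-subtracted fluorescence. After that I can add the amino acid and image at fixed settings, allowing for dilution as the cells keep growing. Nothing needs recloning.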